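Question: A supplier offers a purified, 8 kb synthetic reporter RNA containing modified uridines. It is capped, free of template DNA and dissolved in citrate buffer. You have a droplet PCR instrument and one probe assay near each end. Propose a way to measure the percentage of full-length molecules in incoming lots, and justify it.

Model answer: The instrument cannot read the molecule itself, so completeness must be inferred after an enzyme has copied it. A test that demands every part will fail a sound molecule whenever any part is missed or separated during copying.

Here the enzyme is reverse transcriptase. In a tube, hexamers put the ends on different cDNAs, while oligo(dT)-primed copies may stop early. Both lower apparent integrity, so good lots could be rejected.

I would partition the RNA first, using one-step RT-ddPCR, and calculate Poisson-corrected linkage to discount accidental pairs. For two regions on purified synthetic RNA, this can approach electrophoresis even near 9 kb. However, one-step can also miss an end, modified bases might affect copying, and laboratories report conflicting results without a known explanation. I would therefore test a reference RNA with the same modification, and adopt the assay only if it agrees with that reference's electrophoretic intact fraction.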